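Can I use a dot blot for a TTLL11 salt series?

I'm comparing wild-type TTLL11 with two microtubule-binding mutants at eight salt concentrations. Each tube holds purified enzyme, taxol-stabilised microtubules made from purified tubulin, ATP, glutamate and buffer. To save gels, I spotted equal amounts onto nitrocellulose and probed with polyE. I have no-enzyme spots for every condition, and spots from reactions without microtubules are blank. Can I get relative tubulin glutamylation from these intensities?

Most people would integrate each spot, subtract the blank and divide by wild type, and that is the right analysis here.

Pooling the signal causes trouble with lysates from TTLL11-transfected HEK293T cells. There, polyE also sees an unidentified substrate, found between α- and β-tubulin on a gel, which binding mutants still glutamylate. A dot would lump it together with tubulin and exaggerate their activity. Your tubes contain defined, purified components, so that substrate is missing. Your blank reactions without microtubules also show that the enzyme preparations give no detectable signal themselves.

Use the same circle size throughout and remove local background. Spot a dilution series of your strongest reaction to confirm that your readings fall in the linear range. At each salt concentration, calculate (mutant − no enzyme)/(wild type − no enzyme), then average across independent reactions. Plot the blank-corrected intensities too, since the ratio becomes unreliable wherever salt brings wild type close to background. You have no need to separate the proteins first.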